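In human protein interaction networks, comparing disease genes with random genes mixes disease involvement with functional composition. Disease sets are enriched or depleted for particular functions, some of which have distinctive network positions of their own. Reading a difference in degree, clustering or betweenness as a property of disease is therefore unsafe: changing the controls can even reverse its direction.

Compare against function-matched non-disease sets as well as random ones. Matching narrows most gaps, though many remain significant. Because genes carry multiple annotations, build the sets by iterative swapping, which matches term frequencies and terms per gene much better than random draws.

1. Remove self-interactions and proteins with degree above 500.
2. Take Gene Ontology biological process annotations, excluding electronic (IEA) and interaction-derived (IPI) evidence. Keep terms annotating at least 500 genes whose children each annotate fewer than 500, and analyze only annotated genes.
3. Draw a non-disease set as large as your disease set.
4. Propose random single-gene swaps with the non-disease pool, accepting those that lower the summed squared difference from the disease set's per-term counts. Stop at zero or 100,000 steps.
5. Generate 1,000 matched and 1,000 random sets. Inspect match quality and overlap, since matched sets are somewhat less varied.
6. Compute empirical p-values at the 25th, 50th and 75th percentiles of each measure, and report which differences shrink, reverse or persist.

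Annotation makeup accounts for part of the difference between disease genes and random genes. That could reflect biology or research attention, since heavily studied genes may gain both annotations and recorded interactions. Matching helps either way, but a surviving difference could still reflect extra study of individual disease genes.

These patterns hold for broad human Mendelian and cancer gene sets in BioGRID, and largely carry over to finer terms and other human interaction networks. After matching, betweenness stays high for Mendelian and cancer-mutated genes, while degree stays high for genes overexpressed in cancer and low for underexpressed ones. Single-disease sets, GWAS sets, other species and regulatory networks are untested, so treat confounding there as a live possibility. To see how much it matters in your system, compare the gaps under the two controls.

By default, run both random and function-matched controls, and base claims about disease involvement on the matched comparison.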